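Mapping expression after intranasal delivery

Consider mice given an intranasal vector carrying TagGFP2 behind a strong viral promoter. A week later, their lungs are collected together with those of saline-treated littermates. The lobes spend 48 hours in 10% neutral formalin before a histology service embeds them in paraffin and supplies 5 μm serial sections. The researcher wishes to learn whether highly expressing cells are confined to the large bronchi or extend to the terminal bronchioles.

Image the reporter's own fluorescence in a dewaxed section before undertaking any antibody staining. Although processing can dim it considerably, lung cells rich in TagGFP2 or mScarlet can remain bright enough for a widefield microscope after this schedule. Assuming otherwise may turn an hour's task into two days of staining, during which heat retrieval can erase the surviving fluorescence.

**Preparation.** The times and temperature are conventional starting points.

1. Select one treated and one saline slide, and store the neighboring sections.
2. Place both on a hot plate near 60°C, removing them as soon as the paraffin melts.
3. Immerse them in xylene twice, for 3 minutes each time.
4. Transfer them through 95% ethanol, 75% ethanol and distilled water, allowing about 3 minutes per bath.
5. Coverslip in an aqueous DAPI antifade medium such as Vectashield. Use no retrieval, blocking or antibodies.
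6. Identify bronchi and bronchioles by their nuclei, then photograph TagGFP2 through FITC filters without delay.

**Interpretation.** Choose an exposure that leaves the brightest cells just short of saturation, and retain it for the saline slide. Convincing signal follows cell boundaries and is distinctly brighter than comparable control airways. Material that also shines in the red channel is probably autofluorescent.

Immunostain a stored neighbor if the image is blank or equivocal, or if faint cells must be counted. A similar pattern supports the direct image, whereas many extra cells indicate undercounting. Dark bronchioles alone never establish a lack of expression.

**Limitations.** Support for this approach is qualitative and concerns two strongly driven reporters in lung. Experience elsewhere is mixed for reasons not established. Histone-tagged eGFP and zsGreen, for example, can be bright in frozen sections yet nearly dark after embedding. Longer fixation or higher background may also make antibodies necessary. Validate your own processing with paired unstained and immunostained sections of tissue known to express the reporter.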